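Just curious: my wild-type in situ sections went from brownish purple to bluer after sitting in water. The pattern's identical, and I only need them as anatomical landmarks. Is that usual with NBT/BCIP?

Yes, that's usual. NBT/BCIP often looks brownish or reddish purple when it comes out of the alkaline developing buffer, then turns bluer with washing in water or alcohol. The product is a mixture of two colored precipitates, and its shade varies with the washing and mounting conditions. With the pattern unchanged, your sections are fine as landmarks.

Go ahead and coverslip them in an aqueous mountant and store them in the dark. Avoid xylene-based media, which can make the precipitate form crystals.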